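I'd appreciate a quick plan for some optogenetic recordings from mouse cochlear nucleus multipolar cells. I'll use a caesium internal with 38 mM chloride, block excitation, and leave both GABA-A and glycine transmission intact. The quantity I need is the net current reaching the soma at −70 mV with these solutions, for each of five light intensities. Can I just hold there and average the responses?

Yes. Trouble arises when amplitudes at one voltage are used to compare GABA-A and glycine conductances. Those currents can reverse 10–15 mV apart in the same cell, and since labs report different outcomes, anyone making that comparison should check both reversals.

You are asking for the net somatic current at a stated voltage in stated solutions. Driving force is part of that quantity, so your measurement answers the question wherever either component reverses.

1. Hold at −70 mV, allowing for the junction potential, and wait for the response to settle after break-in.
2. Compensate series resistance and monitor it throughout.
3. Interleave the five intensities, collecting several trials of each with enough time between flashes for recovery.
4. Subtract the prestimulus baseline and average over a fixed window, such as 4–20 ms after light onset.
5. Average the trials within each cell before combining cells.

Plot net current against light intensity, state the voltage and solutions alongside it, and go ahead at your single holding potential.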